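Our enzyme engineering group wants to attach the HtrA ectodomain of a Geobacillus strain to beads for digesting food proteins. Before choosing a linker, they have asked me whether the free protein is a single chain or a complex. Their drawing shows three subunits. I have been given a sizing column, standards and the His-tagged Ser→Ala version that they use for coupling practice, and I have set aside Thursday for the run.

The beads will carry active enzyme, and the tube I was handed may not represent it. Losing the catalytic serine can be enough for a monomeric HtrA to come out of purification mainly as hexamers. The most useful thing I can do is obtain the wild type, even if Thursday slips.

Unfolding and refolding the stock is tempting, since it might be holding peptides from the expression host. But the substitution may also affect the chain as far away as the PDZ domain, and no washing would undo that. This behavior is documented for just one HtrA, with its cause unsettled, so I will carry both proteins through the work.

1. I will revert the codon, leaving the tag and boundaries alone.
2. I will purify each natively on nickel resin and then by size exclusion, collecting all peaks.
3. I will incubate some wild type and look for self-cleavage before assuming that it is a problem. It must be full length by SDS-PAGE and digest β-casein, starting with 10 µM of each at 37°C.
4. I will calibrate the column and load both at 10, 50 and 200 µM. Earlier elution with more protein would suggest association. I will also cover pH 6 to 9, since acid separates some HtrAs.
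5. I will calculate apparent mass over sequence mass. A floppy single chain can give about 1.2, and uncertain values will go for light scattering.
6. I will reinject each peak, because slowly exchanging species can reflect how a batch was handled.
7. I will give the engineers the state of intact, active wild type without substrate, listing mutant-associated species separately. If I cannot keep it intact, my answer is provisional.

Their drawing should not sway me, as Gram-positive ectodomains can be healthy monomers. I should also warn them that the enzyme might assemble once it meets substrate.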